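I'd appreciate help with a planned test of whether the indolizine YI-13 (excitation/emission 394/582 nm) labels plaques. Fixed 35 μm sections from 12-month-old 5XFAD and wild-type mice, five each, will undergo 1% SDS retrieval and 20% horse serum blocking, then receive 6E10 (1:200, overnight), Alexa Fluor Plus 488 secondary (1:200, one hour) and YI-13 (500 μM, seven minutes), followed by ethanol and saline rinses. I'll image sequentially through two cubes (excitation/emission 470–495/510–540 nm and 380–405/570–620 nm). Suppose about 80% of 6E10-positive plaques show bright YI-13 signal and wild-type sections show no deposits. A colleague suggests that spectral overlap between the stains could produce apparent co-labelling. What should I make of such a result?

Your colleague's concern depends on whether either stain is both excited and detected through the other's cube. Alexa Fluor Plus 488 absorbs weakly at 380–405 nm, and only its emission tail reaches 570–620 nm. Roughly a few percent excitation multiplied by a tenth or less of its emission gives leakage below about 1% of its normal signal. To mimic bright YI-13 staining, that would need an enormous imbalance in brightness or exposure. In the other direction, 470–495 nm is far from YI-13's excitation peak, and 510–540 nm is well short of its emission peak. Sequential imaging preserves this separation, and energy transfer is unlikely because neither dye emits much where the other absorbs.

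Your result also contains a useful check. Leakage would give every plaque a signal proportional to its antibody brightness, so any strongly 6E10-positive plaques among the unlabelled 20% argue directly against it.

Plaque cores can autofluoresce under violet light, which wild-type sections would not control for. However, that emission is mainly blue-green and modest, while lipofuscin forms small granules, so neither is likely to give bright orange plaque-shaped deposits. An adjacent 5XFAD section stained with antibody but no YI-13, imaged at identical settings, would cheaply document both background and leakage.

I would read your result as real YI-13 labelling of about 80% of 6E10-positive plaques in these fixed sections, with spectral overlap a very unlikely explanation. The remainder may be diffuse or less dye-accessible deposits. The conclusion applies to your staining conditions and does not yet establish affinity or labelling in vivo.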